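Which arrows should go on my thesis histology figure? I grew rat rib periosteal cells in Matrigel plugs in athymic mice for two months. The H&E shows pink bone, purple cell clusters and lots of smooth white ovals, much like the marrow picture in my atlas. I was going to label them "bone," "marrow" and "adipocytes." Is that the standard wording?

Two of those labels need more evidence. Lingering Matrigel can leave ovals that resemble fat cells, even after two months. Look for perilipin around them and Oil Red O inside them, using frozen sections for the dye and similarly prepared fat as a control. Positive staining justifies "adipocytes," while two valid negatives suggest leftover gel. Until then, write "unidentified clear spaces." The purple clusters could be inflammation, so find megakaryocytes, sinusoids and developing red and white cells, comparing against real marrow, before labeling them "marrow-like tissue."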